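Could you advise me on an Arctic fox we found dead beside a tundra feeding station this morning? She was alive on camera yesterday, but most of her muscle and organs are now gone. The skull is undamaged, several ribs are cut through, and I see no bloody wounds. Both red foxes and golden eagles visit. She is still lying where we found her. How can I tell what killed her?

Open her mouth before moving the head. A fox seized by an eagle may bite back, and those feathers can remain after the fatal wounds are eaten. Photograph any in place, store them dry and have them identified. Swab wound edges for DNA, then skin the upper neck and shoulders despite the undamaged skull. Talon punctures with hemorrhage indicate an eagle kill. Eagle feathers in the mouth make one probable if nothing suggests another killer, while their absence excludes nothing. Feeding eagles can cut ribs too. These signs are little tested, so check tracks and footage.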